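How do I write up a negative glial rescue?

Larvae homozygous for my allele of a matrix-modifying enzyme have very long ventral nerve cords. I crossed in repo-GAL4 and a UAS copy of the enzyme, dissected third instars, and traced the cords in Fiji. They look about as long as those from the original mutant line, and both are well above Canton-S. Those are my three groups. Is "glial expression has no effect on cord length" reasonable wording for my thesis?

Measure homozygous mutants carrying one copy of repo-GAL4 without the UAS enzyme before you write that. The driver is a lethal insertion in repo, which glia need to differentiate, and it can make an elongated mutant cord nearly half as long again. If that happens in your flies, matching the original line represents considerable recovery. The evidence is limited to one mutant background, so your own cross has to settle it.

Use the same driver chromosome and any imaging reporter present in your rescue larvae. Exclude Tubby animals, whose short bodies reduce cord elongation.

With mean lengths D for driver-only mutants, R for rescue larvae and W for wild type, report D − R and its confidence interval. The fraction rescued is (D − R)/(D − W). If D matches your original mutants within a narrow interval, your old baseline was adequate.

Partial rescue might only undo the driver's enhancement, so confirm it with an independent glial driver and check leak with UAS-only mutants. For now, write "normal cord length was not restored."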